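A cell biologist would reasonably suppose that fibroblasts immortalised with large T cannot use p53, the damage-response regulator that large T inhibits. Under sustained, severe damage, however, they induce its target genes, probably because strong signalling activates enough of the protein.

A light-inducible RNA editor also works when nominally off. Its plentiful enzyme edits in darkness, even without a guide RNA, so improving the guide can leave most of the leak. Both controls hinder an activity while leaving it a way to act.

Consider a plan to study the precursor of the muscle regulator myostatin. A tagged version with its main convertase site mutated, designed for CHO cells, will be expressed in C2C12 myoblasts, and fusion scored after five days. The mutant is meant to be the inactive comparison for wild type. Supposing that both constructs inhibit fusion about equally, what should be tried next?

The comparison treats a hindered reaction as an absent one. The mutation stands where large T and darkness stood, and cutting elsewhere in the precursor would be the remaining way to act. If enough active myostatin forms, cleavage will falsely seem unnecessary. Further changes at the original site might then achieve as little as a better guide does.

For myostatin this is only a suspicion. Its basis is GDF15 R193A, which resists processing in SW480 but produces mature-sized protein in Caco-2, possibly at a second motif. Scan the entire myostatin precursor for arginines separated by two residues, then blot reduced C2C12 medium from empty vector, wild type and mutant. If mature protein appears, try convertase and metalloproteinase inhibitors separately, and mutate the suspected backup site. Repeat the fusion assay once a construct is secreted essentially uncut by these cells.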